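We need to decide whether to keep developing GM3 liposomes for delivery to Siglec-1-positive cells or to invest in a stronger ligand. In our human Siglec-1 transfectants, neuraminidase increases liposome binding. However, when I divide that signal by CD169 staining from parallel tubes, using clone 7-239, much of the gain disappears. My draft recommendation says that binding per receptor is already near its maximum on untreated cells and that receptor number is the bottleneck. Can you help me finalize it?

Replace the denominator before making that recommendation. The cells' own sialic acids restrict access for both your liposomes and 7-239, even though the antibody binds in the nanomolar range. Neuraminidase raises both signals, so dividing one by the other cancels part of the effect you need to see.

Prepare fresh enzyme and buffer samples, and check for loss of MAL-II staining. Measure liposomes, 7-239 and clone 7D2 in separate tubes, titrating under both conditions. Although it too blocks the ligand site's function, 7D2 is far less affected by masking and gives a better approximation of receptor number.

Subtract backgrounds and calculate each probe's enzyme-to-buffer ratio of medians. Divide the liposome ratio by the 7D2 ratio, and verify that blocking Siglec-1 prevents liposome binding. If 7D2 hardly moves while the other signals rise, access is limiting binding on untreated cells, and a stronger ligand is worth testing. If both antibodies rise substantially, measure abundance by surface biotinylation and immunoblotting.

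These clone properties rest on limited cell-line evidence, so repeat the check in your intended target cells before committing funds.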